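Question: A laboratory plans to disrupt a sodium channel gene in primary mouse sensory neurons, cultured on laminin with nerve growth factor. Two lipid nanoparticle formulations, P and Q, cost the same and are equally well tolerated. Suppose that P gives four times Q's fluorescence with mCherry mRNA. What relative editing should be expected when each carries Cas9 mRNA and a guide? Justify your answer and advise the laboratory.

Model answer: The prediction treats efficiency as a fixed property of a vehicle, whatever its contents. Where vehicle and contents assemble together, however, changing the contents makes a different object, and an order established for the old objects need not hold for the new.

Here the tested particles contain one short transcript. The editing particles must make a far longer transcript and a small guide function in one cell. Should Q be better at that, choosing P would sacrifice editing, and the loss would go unnoticed because Q would never be tried.

Neither the ratio nor the winner can therefore be predicted. Limited evidence in human stem-cell-derived neurons shows that a much brighter formulation can edit less, probably owing to cargo-dependent packaging, protection or release. For mouse sensory neurons and mCherry, this is grounds for checking before Q is dropped.

The laboratory should load both with Cas9 mRNA and the same modified guide at a 1:1 mass ratio. A starting dose is 125 ng total RNA per 20,000 cells in 100 µL, with a lower dose to reveal differences masked by saturation. It should sequence at least three wells per condition at about two weeks, and decide from the ratio of mean indel fractions together with viability.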